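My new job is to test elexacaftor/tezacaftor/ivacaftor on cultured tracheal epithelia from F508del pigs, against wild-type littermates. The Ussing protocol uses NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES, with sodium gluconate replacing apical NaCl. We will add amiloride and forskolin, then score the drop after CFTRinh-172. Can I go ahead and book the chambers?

People would ask about the current that triple therapy produces before forskolin, but scoring the inhibitor drop captures that. What bothers me is how short the ingredient list is, with nothing to show that it's enough. Trim a recipe and an unnoticed requirement can become the ceiling on performance. Diluting a yeast fermentation's salts also shrinks its nitrogen reserve, which is possibly why the secreted protein gets destroyed and a good strain looks useless.

Our trimmed recipe has no phosphate. In human airway cultures that lowers corrected F508del current, including after triple therapy, and by about 2.5-fold with lumacaftor. Wild-type shows no such loss, so normal littermate traces would prove nothing. I don't know that pigs behave alike, but I could end up blaming the species for a weak response caused by my buffer.

So I'll revise first. Both baths get 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, with KCl cut to offset 4.9 mM potassium. The sodium gluconate stays, since the gain requires apical sodium. I'll also run sister inserts without phosphate at equal potassium, chloride and pH. If pigs share the dependence, treated mutants should give less current there, while wild-type should barely move.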